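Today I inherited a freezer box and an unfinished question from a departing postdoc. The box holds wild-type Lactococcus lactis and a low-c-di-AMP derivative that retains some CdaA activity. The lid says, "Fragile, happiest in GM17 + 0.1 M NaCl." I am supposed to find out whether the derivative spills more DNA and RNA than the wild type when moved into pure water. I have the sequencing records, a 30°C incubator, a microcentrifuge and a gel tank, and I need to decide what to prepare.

That label tells me how to maintain the strain. If I follow it until harvest, I risk producing cells that tolerate water and wrongly calling them normal. The last medium is the main decision, probably because it sets internal pressure, although that explanation is untested.

So GM17 stops at the starters. For the assay I need a liter of GY, made with yeast extract and glucose at 13.3 g apiece and 10 mL of 0.1 M K2HPO4, with the NaCl left out. Each strain goes in at 1:100. Four additional mutant tubes get 0.05, 0.1, 0.15 or 0.2 M NaCl, purely to see whether protection returns.

Once they reach OD600 0.5, I will spin down 1.5 mL portions and wash with pH 6.5 phosphate-magnesium buffer, first neat and then diluted tenfold. Each pellet gets 100 µL of water and goes straight back for 3 minutes at 17,000 × g. I will compare 20 µL of each supernatant on agarose.

The evidence for the medium effect is slim, so I will add a GM17-grown mutant lane to check it myself.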